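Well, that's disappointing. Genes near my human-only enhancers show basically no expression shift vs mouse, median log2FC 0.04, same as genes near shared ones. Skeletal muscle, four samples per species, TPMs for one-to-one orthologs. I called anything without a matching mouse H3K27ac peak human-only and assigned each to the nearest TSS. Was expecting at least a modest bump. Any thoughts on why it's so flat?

My best bet is that your human-only set mixes a few real gains with many enhancers that make no net difference. A small effect is also plausible biologically, since enhancers turn over much faster than expression, and a human gain often sits beside shared enhancers or a mouse-only replacement. I'd tighten the calls first, then count gains and losses per gene.

A missing mouse peak can mean signal just under threshold, a failed alignment or true inactivity. The quickest check is a heatmap of mouse H3K27ac at the orthologous positions of your human-only peaks. If there is a visible central band, many are really shared. Count reads over reciprocally mapped regions in all eight samples and use DESeq2, accounting for region length and requiring something like a twofold difference at 5% FDR. Keep unalignable regions as their own class.

Next, check how many genes appear in both your groups, because heavy overlap forces the medians together. Give each gene one score, such as summed human minus summed mouse enhancer signal after normalisation, and plot log2FC across bins of that score. You're looking for a steady trend from net mouse gain to net human gain. Nearest TSS assignment also dilutes effects, so repeat this with enhancers 2 to 50 kb from an expressed gene's TSS, or with muscle ABC links if available.

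On the expression side, drop genes that are low in both species and use TMM-normalised counts with species-specific gene lengths. A global scaling error would move both groups together, so it won't explain the missing contrast. Check fibre type too, since most mouse limb muscles are much faster than human ones, which adds unrelated variation.

As a positive control, promoter H3K27ac differences should correlate with expression differences. If they don't, suspect sample matching or processing. If they do, and genes with several strong net gains remain flat, I'd believe the result and report it with a bootstrap confidence interval.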